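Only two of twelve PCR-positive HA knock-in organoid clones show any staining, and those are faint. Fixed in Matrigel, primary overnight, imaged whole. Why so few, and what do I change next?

My best bet is that the staining is missing a weakly expressed protein. Endogenous HA signal is often faint, and Matrigel slows antibody entry and adds background. Some clones may also be incorrectly edited, since a positive PCR doesn't establish an intact, in-frame tag.

The quickest way to separate these is an HA western on all twelve, with parental organoids and a known HA-positive lysate. Remove the Matrigel first with cell recovery solution for 30 to 60 minutes on ice.

- If the band is the right size, change the staining. Fix released organoids in 4% PFA for 30 minutes, permeabilise in 0.5% Triton for an hour, and incubate with a rabbit monoclonal anti-HA for 48 hours at 4°C. Wash for several hours and use a far-red secondary. Coat tips and tubes with BSA so you don't lose the organoids.
- If only some clones have a band, suspect indels, random integration or mixed clones. Amplify with primers outside both homology arms and sequence across the insert.
- If correct clones have no band, expression may be low or need differentiation. Check by qPCR and enrich by HA immunoprecipitation.

Start with your two faint clones, a parental control and an antibody to an abundant protein in the same compartment to test penetration. If they stay faint, switch to cryosections with tyramide amplification.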